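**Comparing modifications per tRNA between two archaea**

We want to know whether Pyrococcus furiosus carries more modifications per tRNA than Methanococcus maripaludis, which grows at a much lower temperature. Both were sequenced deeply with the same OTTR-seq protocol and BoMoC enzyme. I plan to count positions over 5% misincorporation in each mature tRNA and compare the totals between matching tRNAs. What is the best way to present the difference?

**Best answer**

Those totals could make a difference in base composition look like adaptation to heat. Unmodified G and C often exceed 5% in these libraries, so the more GC-rich tRNAs of a hyperthermophile offer more opportunities for false calls. Adding a p-value will not fix that, because high depth makes noisy background significant.

Rebuild the counts first. Within each species, test every site against the 75th percentile of rates for its reference base and adjust by Benjamini–Hochberg. Count it only if adjusted p is under 0.05 and its rate is **over 10% for G/C or over 5% for A/U**. Tally significant sites with lower rates separately as moderate-confidence.

Then plot paired counts for matching tRNAs, broken down by base and confidence tier. Distrust a gap that rests mainly on weak G/C signals at unannotated positions. Since the cutoffs are empirical, check on log-scale plots that they clear most of each species' background.

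Label the axis "sites detected by misincorporation." Ribose methylations, which matter in thermophiles, will be largely missing from both totals.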